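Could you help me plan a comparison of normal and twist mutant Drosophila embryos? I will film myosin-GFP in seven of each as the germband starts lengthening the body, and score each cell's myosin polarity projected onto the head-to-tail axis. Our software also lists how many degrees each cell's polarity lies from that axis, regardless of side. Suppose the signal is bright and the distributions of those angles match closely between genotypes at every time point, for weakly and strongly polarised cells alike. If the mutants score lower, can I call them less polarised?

Yes, and your planned score is suitable. It equals A·cos(2δ), where A is the amplitude, or strength, of a cell's polarity and δ is its angle from the body axis. It misleads when groups differ in alignment, because a cell turned by 30° loses half its score without losing any myosin.

In the early Drosophila germband, poorer alignment in twist mutants exaggerates their gap from normal embryos for roughly the first ten minutes of extension. Without projection, no clear amplitude gap remains, although amplitude briefly rises a little faster in normal embryos. Labs differ on this result, so each needs to look at its own angles.

Your matching distributions already supply that information. The cosine reduces both genotypes' scores by the same factor, so it cannot create a difference between them. Proceed as follows.

1. Use the same label and imaging settings throughout, and set time zero to the onset of extension in each embryo.
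2. Outline the cells and omit pixels within 2 pixels of each vertex, where junctions meet. Computationally unstretch elongated cells so that shape does not bias the measurement.
3. Fit each cell's perimeter intensity to I(θ) = b + A·cos(2(θ − δ)). Here b is the mean intensity, and θ is position around the cell, measured from the head-to-tail axis.
4. Calculate A·cos(2δ) for each cell, then average within each embryo at each time point.
5. Plot both time courses and give a confidence interval for their difference, counting seven replicates per genotype.

Include the angle distributions you already have in the figure, so that readers can see why the comparison is fair. If the mutant scores are clearly lower, report weaker myosin polarity in the mutants.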